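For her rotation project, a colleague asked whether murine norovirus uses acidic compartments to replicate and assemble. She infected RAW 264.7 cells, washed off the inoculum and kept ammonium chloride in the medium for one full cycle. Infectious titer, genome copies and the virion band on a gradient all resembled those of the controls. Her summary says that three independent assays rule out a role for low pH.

The assays are sound, but they describe the same treatment three times. They establish only that final yield was unchanged under continuous exposure. An inhibitor can look harmless on that schedule and still cut all three readouts when it first arrives during rapid growth. Cells might adjust to long exposure, or a sudden pH shift might itself do damage. Neither explanation is established, and the evidence is too narrow to predict how norovirus will behave.

The revision that matters most is to vary when treatment begins. Using her own single-cycle curve, she should dose separate cultures after adsorption, just before the exponential phase, halfway through, as it ends and on the plateau. Close spacing matters because sensitivity can disappear within a sixth of a cycle. She should match medium changes, harvest simultaneously and calculate log10(treated/control), where −1 means a tenfold reduction.

Any sensitive window needs confirmation with bafilomycin and vesicle pH measurements. She can call low pH unnecessary only if no start time matters despite verified neutralization.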